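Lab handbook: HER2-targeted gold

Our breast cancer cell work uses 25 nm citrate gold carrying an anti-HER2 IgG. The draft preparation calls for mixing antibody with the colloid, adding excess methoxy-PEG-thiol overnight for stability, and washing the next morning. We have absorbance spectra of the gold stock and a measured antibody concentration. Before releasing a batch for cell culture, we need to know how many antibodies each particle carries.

1. React IgG with 2.5 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate in HEPES-buffered saline, pH 8.6, overnight at 4 °C. **This sulfur anchor matters most**, retaining roughly half the input. Merely adsorbed antibody can become undetectable after backfilling and washing, even when added first and below saturation, probably because thiols displace it.
2. Mix about 10 IgGs per particle with bare gold for two hours at 4 °C. Titrate, because too much causes aggregation.
3. Backfill with excess 5 kDa methoxy-PEG-thiol overnight at 4 °C, then wash by centrifugation to remove free protein.
4. Treat unmodified IgG identically. Results differ between labs, so check the loss here.
5. Count the washed particles, since washing loses some: molarity = A450/(1.1 × 10⁹) for a 1 cm path.
6. Release protein with DTT, heat with SDS at 95 °C for 15 minutes, and pellet the gold. Quantify the supernatant by fluorescently stained SDS-PAGE against unmodified and PEGylated standards, because PEG shifts bands.
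7. Divide moles of IgG by moles of particles. Report blank lanes as below your faintest visible standard.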